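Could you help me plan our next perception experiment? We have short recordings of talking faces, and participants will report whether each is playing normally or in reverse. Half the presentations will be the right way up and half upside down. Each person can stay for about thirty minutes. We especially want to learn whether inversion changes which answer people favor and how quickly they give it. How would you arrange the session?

Most people would shuffle everything together, but that can itself produce both differences. Participants may associate upside down with "reverse", and unpredictable orientation changes may especially delay inverted trials.

Instead, run one orientation, take a break, and then run the other. Start half your participants upright and half inverted, keeping playback direction balanced and random within each block. Check whether order matters.

The upright advantage in sensitivity should persist, whereas bias and speed gaps may disappear. These explanations are still tentative, so test for small remaining gaps.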